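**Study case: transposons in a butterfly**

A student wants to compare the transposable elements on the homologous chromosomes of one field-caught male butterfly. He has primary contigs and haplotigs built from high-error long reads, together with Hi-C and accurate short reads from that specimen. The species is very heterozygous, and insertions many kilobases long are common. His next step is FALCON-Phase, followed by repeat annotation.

Sequence carried by only one haplotype has no matching partner at that locus, so a haplotig ending in it may stop aligning well before its tip.

**1. Why does this threaten his comparison?**

FALCON-Phase ordinarily preserves just the aligned interval. Terminal insertions are discarded during mincing, making the homologues seem more alike. Chaining only joins existing matches and cannot recover the tips.

**2. Suppose a 90 kb haplotig aligns from 15 to 70 kb. What should its placement say?**

It should give start 0 and end 90,000, saving the 35 kb otherwise lost. He should edit the placement script to do this for all placed haplotigs, keep their aligned locations on the primaries, and repeat mincing before phasing. Losses vary, so he can skip this if default mincing removes little overall.

**3. How should he verify the result and compare haplotypes?**

Merqury should find scarcely more missing half-depth read k-mers in the two phases together than in the input. That shows the sequence survived, without guaranteeing its phase. He should then align unzip-style haplotigs to phased primaries, because pseudohaplotypes duplicate primary sequence wherever haplotigs are absent.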